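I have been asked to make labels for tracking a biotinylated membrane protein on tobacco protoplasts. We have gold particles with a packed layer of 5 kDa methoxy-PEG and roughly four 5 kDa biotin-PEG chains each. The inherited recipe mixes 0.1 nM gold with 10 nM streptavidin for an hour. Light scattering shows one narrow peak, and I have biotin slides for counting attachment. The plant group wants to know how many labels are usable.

That peak cannot answer them, because empty and loaded particles can look the same size. What worries me is that both PEGs are 5 kDa. A rare biotin will spend most of its time hidden among its neighbours.

Occupancy follows f = 1 − exp(−kCt), with protein concentration C and time t. If burial lowers k to 10²–10³ M⁻¹s⁻¹, our recipe fills a few percent of sites at best. A hundred proteins per particle sounds generous, but 10 nM is too dilute.

My main change will be a 3 kDa methoxy-PEG background, so that the biotin stands clear. I will drip these particles into stirred streptavidin at 0.02, 0.2 and 2 µM and look for a plateau to serve as my reference.

After washing and matching particle concentrations, I will measure initial attachment rates, subtract a blocked slide, and confirm that transport is not limiting. Mean loading is m = 4 × (rate/reference rate), and the usable fraction is 1 − exp(−m). I will call this an estimate, since it assumes four fillable sites and capture proportional to protein count.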